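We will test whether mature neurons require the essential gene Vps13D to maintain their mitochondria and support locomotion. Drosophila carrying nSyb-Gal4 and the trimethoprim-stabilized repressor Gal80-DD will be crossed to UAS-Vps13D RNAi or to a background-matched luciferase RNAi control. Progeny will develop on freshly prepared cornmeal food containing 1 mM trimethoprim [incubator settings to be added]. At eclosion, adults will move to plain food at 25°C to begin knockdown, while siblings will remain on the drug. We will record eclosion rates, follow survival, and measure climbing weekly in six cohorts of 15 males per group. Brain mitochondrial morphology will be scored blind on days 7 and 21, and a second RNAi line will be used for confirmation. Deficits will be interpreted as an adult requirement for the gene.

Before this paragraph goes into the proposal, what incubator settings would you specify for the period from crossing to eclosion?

The claim of an adult requirement depends on Vps13D remaining unsilenced until eclosion. Gal80-DD represses Gal4 only while trimethoprim stabilizes it, and the drug arrives through food. Larvae stop feeding before pupariation, so the animals must pass through all of metamorphosis on whatever drug they retain. During that interval nSyb-Gal4 is active and the adult nervous system is being assembled. If repression weakens, developmental damage could later appear as poor climbing or abnormal mitochondria.

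The existing controls do not exclude this. Siblings kept on the drug pass through the same pupal gap, and renewed repression could let them recover from early knockdown that persists in the experimental group. Normal eclosion rates would rule out only gross damage, while the luciferase control and second RNAi line address specificity without establishing timing. Fresh food limits drug decay but cannot dose a pupa.

The default of 25°C is attractive because a drug-controlled repressor needs no temperature shift. However, Gal4-driven expression is generally weaker at 18°C, so cooler rearing should reduce the consequences of any lapse in repression, and it may also favor the folded state of the destabilized domain. The cost is that development takes roughly twice as long, including the period without feeding. Drug metabolism and protein turnover should slow as well, so I expect the balance to favor cooling. I am moderately confident of that, although the amount of leak cannot be predicted from the design. The shift to 25°C at eclosion should not confound the comparisons, because every group will share it.

I would specify: “From crossing to eclosion, all groups will be kept at 18°C and approximately 60% relative humidity on a cycle of 12 hours light and 12 hours dark; all adults, including those remaining on trimethoprim, will then move to 25°C.” Because cooling cannot guarantee repression, I would also score brain mitochondria in newly eclosed RNAi and control flies, and make the adult interpretation conditional on their being indistinguishable at that point.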